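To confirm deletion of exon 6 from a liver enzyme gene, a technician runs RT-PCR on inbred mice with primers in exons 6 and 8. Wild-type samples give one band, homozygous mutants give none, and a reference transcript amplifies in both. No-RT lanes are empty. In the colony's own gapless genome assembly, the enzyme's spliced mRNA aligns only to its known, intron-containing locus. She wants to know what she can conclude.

An RT-PCR band arises when an RNA carrying both primer sites is copied into cDNA and amplified. Every transcribed locus with those sites can contribute. Removing exon 6 eliminates the targeted gene's contribution, so the prediction for the mutant depends on whether another source exists.

Sometimes one does. A retrocopy, which is a spliced message reinserted into the genome, can keep both sites and be transcribed. That is why true mouse Rap1a knockouts still give full-sized products, and why such bands need assigning by sequence or digestion.

Here, however, the mRNA matches just one locus in a complete assembly from the same colony. There is no copy to contribute, so the expected mutant lane is blank. The wild-type band shows that the primers work, and the reference transcript shows that the mutant cDNA is usable.

She should read the gel in the usual way and report that the intact transcript is undetectable. Diagnostic digestion and cloning are unnecessary. As with any exon deletion, excluding an exon-skipped message takes primers outside the deleted region.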